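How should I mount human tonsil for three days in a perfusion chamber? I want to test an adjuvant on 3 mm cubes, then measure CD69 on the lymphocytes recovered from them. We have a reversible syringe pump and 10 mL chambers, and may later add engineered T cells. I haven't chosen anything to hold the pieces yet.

The cells you want to measure are mobile, and you'll be pumping liquid past them. In that arrangement, securing a specimen doesn't necessarily secure its contents. The customary collagen sponge sandwich lets tonsil lymphocytes wash away, probably because they are barely attached, and gives poorer viability. You would lose yield and score activation only among those left behind.

Embed four cubes in 300 µL of 0.5% agarose at 40 °C, without sponges. Let it set, add 10 mL of medium, and cycle 3 mL in and out at 1 mL/min. Save fresh pieces as a baseline, since tonsil survives less well than lymph node. Keep the gel for your later work: pore size notwithstanding, a few circulating CAR T cells enter and measurably deplete B cells within two days.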